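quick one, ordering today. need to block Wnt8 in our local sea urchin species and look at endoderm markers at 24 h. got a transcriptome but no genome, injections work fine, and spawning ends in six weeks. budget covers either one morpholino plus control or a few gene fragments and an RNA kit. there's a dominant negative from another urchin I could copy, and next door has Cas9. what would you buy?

I'd buy the morpholino plus control. Translation blockers work well in urchins at 24 h, Wnt8 knockdown has published phenotypes to compare against, and you don't need a genome. With six weeks left, it's your best chance of an interpretable result.

1. Before ordering, confirm that your transcript is Wnt8 with a quick tree, and that reads support the start codon and 5′ UTR. Have Gene Tools design a 25-mer there, avoiding variants in your reads, because wild urchins are very polymorphic. Confirm the delivery date.
2. While it ships, prepare probes or qPCR assays for foxA, blimp1 and endo16, plus an ectoderm marker. Check that they're expressed at 24 h in your species.
3. Inject zygotes with roughly 100, 200 and 400 µM in the needle, with fluorescent dextran and matched control doses. Use the lowest effective dose that leaves cleavage normal.
4. Repeat with three parental pairs, and score a later time too, so that delay isn't mistaken for endoderm loss.
5. For specificity, try rescue with Wnt8 mRNA lacking the target site, if you can borrow reagents. Titrate carefully, since excess Wnt8 has its own phenotype.

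If the 5′ sequence is missing or unreliable, buy the fragments and RNA kit instead. A truncation boundary copied between species may give a weak inhibitor, so order your own species' Wnt8 cut at the aligned position and at one or two nearby ones (say a dozen residues earlier), with no extra terminal residues. The best is hard to predict, so compare equal doses and choose by loss of endoderm markers rather than general malformation. Order a full-length version too, and make sure the kit produces capped RNA. The catch is that dominant negatives can inhibit other Wnts, so your claim would be less specific.

Cas9 would be my follow-up, because injected embryos are mosaic, and unknown introns and polymorphisms complicate guide design and genotyping. If next door can spare guide reagents, three guides would make a good independent check.

Keep the morpholino stock in water at room temperature, tightly sealed, and heat it to 65°C for five to ten minutes and spin before loading.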